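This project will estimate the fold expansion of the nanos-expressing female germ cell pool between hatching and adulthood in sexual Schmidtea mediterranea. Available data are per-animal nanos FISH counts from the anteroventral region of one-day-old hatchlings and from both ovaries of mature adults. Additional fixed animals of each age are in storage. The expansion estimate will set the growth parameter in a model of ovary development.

We will base the hatchling denominator on cells expressing both nanos and piwi-1. Around 60% of anteroventral nanos cells at this age lack piwi-1 and are probably somatic. Because most nanos cells in adult ovaries are germ cells, dividing the raw counts would understate expansion roughly 2.5-fold.

Stored hatchlings will receive both probes in separate channels, plus DAPI. Scorers will exclude the eyes and require both signals around the same nucleus in individual sections. We will not substitute klf4l, which would omit close to half the starting cells and exaggerate expansion.

Staining will be accepted when neoblasts are clear at the scoring depth and nearly all dorsolateral nanos cells show piwi-1, since that male population has no comparable overcount.

With f as the measured anteroventral double-positive fraction of nanos cells, expansion equals the adult mean divided by (f × the hatchling nanos mean). Confidence intervals will come from resampling whole animals.

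If restaining fails, we will use f = 0.4 and label the result provisional, as that value has limited support. It will never be applied to adult counts.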